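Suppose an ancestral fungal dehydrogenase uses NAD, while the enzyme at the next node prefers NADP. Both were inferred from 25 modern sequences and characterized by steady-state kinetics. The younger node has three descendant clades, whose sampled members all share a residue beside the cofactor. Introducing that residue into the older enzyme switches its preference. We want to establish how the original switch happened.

The usual approach credits the successful mutation, although an assay cannot date it. Consider how the observations arise.

One early gain produces three clades of carriers. Three later gains produce identical observations if each clade's early-branching noncarriers go unsampled. Reconstruction generally favors the single change, and the mutant works under either history.

The distinguishing information therefore lies in the missing relatives. Sample them densely, add close outgroups, re-infer the tree and ancestors, and count origins. Retest whichever substitutions now map to the branch. Only one with both stable placement and a confirmed effect qualifies as a likely historical cause.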